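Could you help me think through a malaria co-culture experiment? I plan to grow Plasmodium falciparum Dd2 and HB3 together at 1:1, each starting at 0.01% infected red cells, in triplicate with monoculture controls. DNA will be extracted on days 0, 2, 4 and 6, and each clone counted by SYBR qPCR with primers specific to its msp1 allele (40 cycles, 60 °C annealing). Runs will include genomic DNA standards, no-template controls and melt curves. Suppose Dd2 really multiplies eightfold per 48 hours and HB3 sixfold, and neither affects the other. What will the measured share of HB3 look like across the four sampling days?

HB3's share should fall steadily, from 50% on day 0 to about 43% on day 2, 36% on day 4 and 30% on day 6.

Every 48 hours multiplies the HB3:Dd2 ratio by 6/8, giving ratios of 1, 0.75, 0.56 and 0.42. The log of that ratio will fall in a straight line, by about 0.29 natural-log units per cycle. The monocultures should show the same eightfold and sixfold rates.

Unequal primer efficiencies could distort a comparison of raw Ct values, but reading each allele against its own genomic standard curve accounts for that. Because msp1 is single-copy in both clones, the counts are directly comparable as genome numbers. Any constant calibration error would shift the starting ratio while leaving the slope intact.

Total parasitaemia will be about 1% on day 4 and reach roughly 7% only at the final harvest, which is manageable with low haematocrit and regular medium changes. Expect a few percentage points of scatter among replicates, with the overall 20-point decline clearly visible.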